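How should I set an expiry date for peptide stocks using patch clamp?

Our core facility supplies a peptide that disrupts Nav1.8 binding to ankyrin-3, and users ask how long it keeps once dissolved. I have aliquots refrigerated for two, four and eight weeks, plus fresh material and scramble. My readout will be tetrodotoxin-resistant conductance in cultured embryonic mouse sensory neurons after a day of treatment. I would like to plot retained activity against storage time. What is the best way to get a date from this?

**Best answer**

The standard approach is to treat ordinary cultures and express each aliquot's effect as a fraction of the fresh effect. Here that divides by roughly zero, because even fresh peptide does not measurably lower conductance in resting neurons. Intact and degraded stocks would look alike. You need sensitized cells, probably because ankyrin retains channels newly delivered to the surface.

1. Choose a concentration that is nontoxic in stimulated neurons and below saturation, so lost potency can show. Apply every stock for 24 hours.
2. **Finish with 30 minutes in 250 µM 8-Br-cAMP at 37°C, directly before patching.** Time each coverslip separately and keep sessions brief and matched, or fading sensitization could distort your curve.
3. Include stimulated scramble and fresh peptide each day, plus some unstimulated cells with each.
4. Select neurons smaller than 30 µm. Use sodium-isolating solutions, 500 nM tetrodotoxin and 60–80% series resistance compensation. Run 100 ms pulses from −60 to +60 mV in 10 mV increments, holding at −70 mV.
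5. Compute G = peak current density/(test voltage − sodium reversal potential).
6. Validate the assay. cAMP must lift conductance in scramble, and fresh peptide must lower it in stimulated cells. Total sodium conductance gives a clearer pilot check of the stimulus. Suspect toxicity or direct block if a stock suppresses resting cells.
7. Using stimulated cells only, calculate retained activity = (Gscramble − Gstored)/(Gscramble − Gfresh), with a culture-adjusted confidence interval.

Set expiry at the last age through which the lower bound stays above a limit you fixed in advance. Wide intervals call for more recordings and do not demonstrate decay.

Allow at least 16 × (SD/difference)² cells per group, and more for several ages. Detecting a loss of half the effect takes four times as many cells as detecting the whole effect. This assay has little published validation, so measure your fresh-versus-scramble gap before committing.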